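On a quick reading, I'd have said that anchoring more pathway enzymes to yeast fat droplets must give more product. In fact, several anchored together can do worse than the best one alone, probably because the droplet has only so much surface to offer.

My other reading was on making guanidines. A bulky base, added to help the coupling, reacts with the intermediate intended for the amine and cuts the yield. Both times, something added in good faith takes a share of what the useful component needs.

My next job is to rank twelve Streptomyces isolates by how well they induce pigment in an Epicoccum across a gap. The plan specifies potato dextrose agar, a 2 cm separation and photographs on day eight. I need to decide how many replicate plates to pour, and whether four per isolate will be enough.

Before counting plates, I notice that I'd be encouraging unlimited customers for a limited product, which tends to leave each with little. Any inducer is my droplet surface or intermediate, and the crowding comes from well-fed hyphae. All twelve scores could sit near zero, and replication would only make that misleading answer more precise. Dense Aspergillus nidulans barely shows induction, possibly for this reason. For Epicoccum I can only suspect it.

The chemist can swap bases, but I need my fungus, so I'll thin it. I'll pilot salts agar with no added carbon or nitrogen, feeding each partner from a separate 15 mm plug, alongside the original plates. Epicoccum alone must spread from its plug without starvation colouring it. If it does, and the sparse plates reveal induction, I'll use their plate-to-plate variation to choose the number of replicates.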